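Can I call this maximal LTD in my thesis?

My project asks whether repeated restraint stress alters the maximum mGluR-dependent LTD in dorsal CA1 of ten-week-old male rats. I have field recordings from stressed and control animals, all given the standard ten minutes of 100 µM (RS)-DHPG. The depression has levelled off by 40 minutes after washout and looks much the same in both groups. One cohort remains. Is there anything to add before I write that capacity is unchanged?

Yes, you need much higher concentrations. A trace that flattens over time tells you nothing about what more agonist would do. Expect 100 µM to give only about half the available LTD, since the EC50 is somewhere near 120 µM in dorsal CA1, and 70 µM in ventral. Your groups could match there and still have different ceilings.

If tissue is scarce, prioritise 1 mM, with some slices at 3 mM. The supporting evidence is thin, so you need to see those two agree in both groups. Dissolve 3.7 mg freshly in 20 mL of saline for 1 mM, and check the pH.

Ideally, add vehicle, 10, 30, 100 and 300 µM, using one concentration per slice. You can then fit LTD = maximum × C^h / (EC50^h + C^h) against concentration C, leaving h unconstrained, and test maxima and EC50 values separately with extra sum-of-squares F tests. Give confidence intervals before saying "unchanged".

Finally, don't assume millimolar DHPG is selective. Watch for fibre volley changes, and show that mGlu1 and mGlu5 antagonists together prevent the depression.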